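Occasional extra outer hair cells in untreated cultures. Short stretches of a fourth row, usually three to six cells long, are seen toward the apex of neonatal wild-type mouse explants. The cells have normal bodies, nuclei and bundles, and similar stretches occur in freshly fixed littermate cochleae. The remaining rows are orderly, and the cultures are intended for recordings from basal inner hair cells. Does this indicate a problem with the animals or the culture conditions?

No, this is normal variation. Short stretches of a fourth outer hair cell row are common in wild-type mice, particularly toward the apex, where patterning is less strict. Finding them in freshly fixed littermates shows that they arose during development, before the tissue went into culture. With normal cells and otherwise orderly rows, there is no reason to change the colony or the medium, and they should have no bearing on recordings from basal inner hair cells.

Your effort is better spent on the things that do affect those recordings:

- Protect the base during dissection, since it is the region most easily stretched or torn. Hold the tissue by the apical end or by a part you will discard.
- Leave aminoglycosides out of the medium, including the streptomycin in standard pen/strep, because they block transduction channels and basal hair cells are especially vulnerable to them. Ampicillin or penicillin alone is the usual substitute.
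- Keep age at dissection, days in culture and cochlear position consistent, as inner hair cell currents change quickly over the first two postnatal weeks.
- Choose cells with smooth membranes and intact bundles, and pass over any that are swollen or granular. If you need to check transduction, about 30 seconds in 3 µM FM1-43 on a spare explant is enough. Use a spare because the dye itself blocks the channel.

I would only look again if the pattern changed, for example to long runs of extra rows reaching the base, widespread inner hair cell duplication, misoriented bundles, or extra cells accumulating with time in culture. In that case, compare with fresh littermate tissue again and check the genotype and any new medium additives.

If you later use these cultures for outer hair cell counts, compare matched positions and decide beforehand how to score fourth rows. For now, note them in your records and go ahead with the recordings.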